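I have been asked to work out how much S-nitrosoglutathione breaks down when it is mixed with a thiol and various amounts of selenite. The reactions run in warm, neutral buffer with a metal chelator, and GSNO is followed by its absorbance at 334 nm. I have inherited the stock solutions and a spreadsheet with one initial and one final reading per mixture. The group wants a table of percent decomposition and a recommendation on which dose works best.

A quick calculation from that spreadsheet could label a finished reaction half finished and rank the fastest doses worst. From about 10 µM selenite upward, cysteine can clear GSNO in roughly five minutes, after which secondary products lift the absorbance to a steady plateau. Subtracting A500 leaves part of that signal behind. Since 100 µM GSNO gives only about 0.09 in a 1 cm cell, a few hundredths matter enormously.

So I need time courses. I will scan GSNO alone, add selenite, add thiol last, and take a full spectrum every 30 seconds for about 30 minutes. Then I will plot A = A334 − A500 and find its lowest point, watching raw A480 for the rise that signals products.

My table will give (A_start − A_min)/A_start and the time of that minimum. If the curve turns upward, the value is a lower bound, because products may appear before GSNO runs out. The spectra will tell me whether the 334 nm band is gone.

To compare doses, I will fit just the descent to A(t) = c + a·exp(−bt) and use b, since extent saturates. I should include 0.5–3 µM selenite, which with cysteine can still decompose most or all of the GSNO.

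I also need four checks. Thiol plus selenite will show product absorbance, though I cannot assume it is subtractable, as GSNO may change what forms. GSNO plus thiol should lose little with DTPA present. A Griess assay will confirm release, although nitrite recovery may reach only about 70%. Fresh GSNO with 1 mM thiol will test turnover, since slowing may simply mean depleted thiol.

Other thiols react more slowly than cysteine, and thiol-poor mixtures can really stop short. I will keep an inherited endpoint only where its time course shows no interference.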